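Methods established on high responders can leave low responders indistinguishable from blanks. Antibody staining detects the protein LRRK2 in human immune cells, yet normal mouse cells can look like cells lacking the gene. They do contain it, probably just too little for the assay, and mice with extra gene copies give a clear signal. A difference of degree thus passes for absence.

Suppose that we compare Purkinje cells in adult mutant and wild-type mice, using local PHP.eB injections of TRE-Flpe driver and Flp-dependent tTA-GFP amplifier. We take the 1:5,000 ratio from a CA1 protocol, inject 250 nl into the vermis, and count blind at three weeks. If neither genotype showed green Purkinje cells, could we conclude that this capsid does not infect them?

Here too, a procedure moves to a new target without adjustment, so its silence may only mean that a threshold was not reached.

| Antibody staining | Viral labelling |
|---|---|
| Human cells | CA1 neurons |
| Normal mouse cells | Purkinje cells |
| Probably too little protein | Probably too little leaky Flpe to start feedback |
| "No protein" | "No infection" |

The conclusion would be unsound, and we might discard a suitable capsid. The remedies differ, because the limiting input here can be raised in the injection mixture, without special mice.

Learn that the driver:amplifier ratio is specific to the cell type. Purkinje cells need roughly 1:30, which is 30–300 times more driver than CA1. That figure rests on little evidence, so bracket it with 1:10 and 1:100. Leave the amplifier at 60% of the volume, as switching on falls nonlinearly with genomes per cell. Add a constitutive red marker, and question delivery or tropism if that is weak too.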